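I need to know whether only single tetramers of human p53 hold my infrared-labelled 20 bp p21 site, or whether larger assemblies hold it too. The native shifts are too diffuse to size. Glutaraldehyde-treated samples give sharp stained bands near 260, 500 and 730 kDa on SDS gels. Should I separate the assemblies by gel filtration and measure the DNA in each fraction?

Your SDS gel can answer this directly. Despite glutaraldehyde's weak reaction with duplexes, lightly fixed p53 keeps short DNA with it during a cold run.

Fix the binding mixture with 0.025% glutaraldehyde for 20 minutes, add SDS buffer, skip heating and run at 4°C. Scan for infrared dye before staining, then superimpose the images. Position sizes each assembly, and dye shows that it carries DNA, which stain alone cannot establish. Run a binding-defective mutant alongside, expecting a ladder without dye, and test specificity by competition, since nonspecific DNA also labels single tetramers.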